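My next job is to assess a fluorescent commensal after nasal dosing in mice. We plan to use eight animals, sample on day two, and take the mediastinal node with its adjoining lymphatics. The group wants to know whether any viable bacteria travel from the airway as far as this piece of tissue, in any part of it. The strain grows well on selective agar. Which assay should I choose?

My instinct is to grind and plate, which merges a structure with its surroundings. That misleads when material beside something is claimed to be inside it. With nodes, bacteria on the capsule or in attached vessels can give hundreds of colonies, and proving entry into lymphoid tissue then takes compartment counts on stained sections.

But that error needs a claim about the interior, and we're making none. A live bacterium in an adjoining lymphatic has made exactly the journey I'm asked about.

Culture alone is therefore right. I'll remove each node and its attachments aseptically, homogenise them together, and plate the whole suspension on selective agar. I'll report colonies per mouse as viable bacteria reaching the node or its attached tissue.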